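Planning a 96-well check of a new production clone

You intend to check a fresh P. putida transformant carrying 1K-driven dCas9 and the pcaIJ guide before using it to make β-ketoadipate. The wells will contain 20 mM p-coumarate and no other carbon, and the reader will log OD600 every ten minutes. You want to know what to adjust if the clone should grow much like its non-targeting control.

First, check when the IPTG goes in. If it is present from inoculation, expect the slowest growth to be almost double the rate reached with early exponential induction. The same habit costs product in flasks. Set up inducer-free wells, pause the reader when OD600 nears 0.05, and bring them to 0.25 mM IPTG. This typically falls at 8–9 hours. Dose the non-targeting wells at the same stage, and leave some clone wells untreated.

Second, check whether you are looking too soon. Allow roughly seven hours after the addition, which is a little over three doublings.

Third, check what you are comparing. Knockdown wells reach the control's density in the end under either schedule. Fit ln(OD) against time in short, overlapping windows, and compare rates where densities are alike.

Report a lower minimum as slower growth only. Substrate depletion, oxygen shortage or acid buildup could contribute, so it does not establish stronger repression.

Before discarding any clone induced at inoculation, rerun it with IPTG added at the onset of growth.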